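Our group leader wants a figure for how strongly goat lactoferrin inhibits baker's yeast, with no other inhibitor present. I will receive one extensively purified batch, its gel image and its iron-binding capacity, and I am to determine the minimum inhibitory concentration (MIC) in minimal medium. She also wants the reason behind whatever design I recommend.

Lactoferrin preparations with similar room to bind iron can have very different MICs. For bovine protein against Candida and Cryptococcus, a highly pure product can stay roughly eightfold weaker than dairy powder after matched depletion. I cannot assume that for goat protein and baker's yeast, so I need to check.

I will assay our batch next to another source, ideally an active goat preparation. If measurable MICs coincide within replicate spread, I will record the batch and proceed. If they clearly diverge, I will test untreated, depleted and loaded portions of each together, after remeasuring protein and iron. Treatments within a product isolate iron, and the depleted pair isolates source.

I can give her only part of the reason. Iron certainly matters, since loading active bovine powder eliminates its measurable activity. The gap left after depletion is unexplained. Potent lactoferrin fragments or other antifungal milk proteins might account for it, but neither is demonstrated, and minor gel bands are not established guides to potency.

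I will request the second source before quoting any figure.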